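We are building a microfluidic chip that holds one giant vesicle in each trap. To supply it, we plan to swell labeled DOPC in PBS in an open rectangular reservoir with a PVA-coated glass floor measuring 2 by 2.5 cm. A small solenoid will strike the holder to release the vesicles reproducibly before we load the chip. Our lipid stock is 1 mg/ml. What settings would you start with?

Release the vesicles with gentle flow over a sparse lipid coating, and leave the solenoid off. A mechanical strike acts like a finger tap. In PBS, the membranes grow as crowded domes attached to the floor, so a strike dislodges clusters that could fill or block your traps. An ultrasonic transducer would give you smaller vesicles with tubules and debris.

Calculate the lipid volume in µl as 1.3 × area in cm² ÷ concentration in mg/ml. Your 5 cm² floor needs 6.5 µl, evenly spread. After at least two hours of vacuum drying, cover it with 1 ml of PBS for roughly an hour. Position a pipette just above the floor and gently cycle 200 µl. Collect with a cut tip, and pretreat the receiving glass with 3 mg/ml beta-casein for five minutes.

Single-vesicle yields have not been quantified, so examine an aliquot before loading the chip. You should see separate, clean vesicles of about 10–100 µm. If groups persist, cut the lipid further and protect the holder from knocks.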